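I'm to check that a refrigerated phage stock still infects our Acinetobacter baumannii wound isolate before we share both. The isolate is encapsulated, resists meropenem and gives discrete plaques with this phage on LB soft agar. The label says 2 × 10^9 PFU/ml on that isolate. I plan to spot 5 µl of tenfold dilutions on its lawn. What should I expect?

I'll be judging infection by something further downstream, a visible hole in a lawn. That would mislead me if multiplication could happen without producing the sign, and some A. baumannii strains do support a phage in broth while showing no plaques on agar.

But this pair already plaques, on the medium I'll be using. An infectious stock will show itself, and a shortfall on a healthy lawn would point to lost titre.

The ordinary spot test will do. Each undiluted spot should hold 10^7 PFU, so I expect confluent clearing at the strong end and about ten plaques at 10^-6. I'll incubate overnight, count and report the titre.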